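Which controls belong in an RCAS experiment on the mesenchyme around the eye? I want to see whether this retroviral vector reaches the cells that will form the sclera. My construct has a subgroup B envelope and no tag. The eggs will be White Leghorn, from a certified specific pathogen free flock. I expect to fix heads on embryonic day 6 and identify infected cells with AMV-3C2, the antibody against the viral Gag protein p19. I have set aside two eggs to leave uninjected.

Best answer: Raise those two uninjected embryos to about eight, and stain them before you inject anything. In some certified White Leghorn flocks, day 6 head mesenchyme, retina and brain stain for Gag without any injection. That can make the vector appear to have reached tissue it never entered. A flock can contain both positive and negative embryos, so two blanks cannot clear the rest.

Collect the embryos on day 6, cut 10 μm cryosections through the eye region, and stain every fifth with AMV-3C2 at 1:5. Run known infected tissue and a secondary-only slide with them. Don't substitute an antibody against p27, the other usual Gag marker, because it shows the same background. Genomic PCR for p27 and virus tests on amniotic fluid do not predict the staining either.

If the uninjected embryos are all blank and the controls behave, use p19 for patterns that repeat across injected embryos. Continue including uninjected controls, and screen every new flock, even from the same supplier. Verify small clusters or one-off findings independently, since a screen of eight misses a one-in-ten background roughly 40% of the time.

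If even one stains, change to a flock that passes the screen or validate a different marker. Anti-RSV A antiserum is workable for subgroup A, but yours is B. The first marker to try is an in situ probe against the subgroup-specific region of your gp85 envelope gene. If you rebuild the construct, you could try an epitope tag or fluorescent reporter, keeping the insert below about 2.5 kb.

Comment: Can I count on that probe working in my tissue?

Reply: No, it is a sensible candidate that still has to prove itself. Test it on known infected tissue and on sections adjacent to Gag-positive patches in uninjected embryos. Adopt it if it labels the first and leaves those patches blank. Otherwise, change to a flock that passes.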